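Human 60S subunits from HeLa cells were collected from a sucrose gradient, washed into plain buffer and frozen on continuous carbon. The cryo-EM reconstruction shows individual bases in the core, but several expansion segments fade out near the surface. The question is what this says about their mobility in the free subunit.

A map averages particles aligned mainly on their cores. Peripheral density therefore scales roughly with the fraction undamaged times the fraction of those holding one position. Reading weakness as mobility assumes the first fraction is one, yet removing sucrose can disorder subunit surfaces, even on carbon with a 2 Å core.

To separate the factors, vary the preparation. Concentrate in about 12% sucrose, dilute to about 1.2% before plunging, and compare maps from equal particle numbers filtered to 6 Å. Returning density implicates damage. These concentrations rest on few preparations, so screen around them.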